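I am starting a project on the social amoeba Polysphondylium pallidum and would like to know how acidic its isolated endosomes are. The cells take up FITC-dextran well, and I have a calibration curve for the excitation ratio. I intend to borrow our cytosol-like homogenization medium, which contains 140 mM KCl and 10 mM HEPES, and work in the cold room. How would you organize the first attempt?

Settle the medium first. In the related Dictyostelium, monovalent ions beyond roughly 25 mM can leave isolated vesicles clumped and less acidic, probably by trading cations for luminal protons. ATP may not reverse this, so your medium could give you a pH created by the isolation. Results are mixed even for Dictyostelium, and the limit may not carry over to your species.

Split one labelled culture before lysis. Process half in 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, brought to pH 7.3 with Tris to avoid extra potassium or sodium. Process the rest in your medium, matching the osmolarities.

Keep each half in its own buffer through lysis and quick, cold spins. Resuspend with 1 mM ATP and 10 mg/ml bovine serum albumin, read immediately, and look for aggregates. Add 2 µM nigericin to confirm that there is a gradient to collapse. Adopt KCl only if it preserves acidity and dispersal equally well.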